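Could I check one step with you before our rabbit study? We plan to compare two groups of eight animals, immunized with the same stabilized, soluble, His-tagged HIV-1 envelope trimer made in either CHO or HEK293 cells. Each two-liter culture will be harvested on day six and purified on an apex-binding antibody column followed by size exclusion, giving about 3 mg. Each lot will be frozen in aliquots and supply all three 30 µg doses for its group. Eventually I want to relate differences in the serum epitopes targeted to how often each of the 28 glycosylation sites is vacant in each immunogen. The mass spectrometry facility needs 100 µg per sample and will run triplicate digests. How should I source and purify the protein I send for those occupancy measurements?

What you need to know is the occupancy of the protein the rabbits actually receive, so the natural source is the immunization lots themselves. The first check is whether you can spare it. Each group needs 8 × 3 × 30 = 720 µg, and the facility's sample brings that to 720 + 100 = 820 µg of about 3,000 µg. Even if it wanted 100 µg for each digest, you would need only 720 + 300 = 1,020 µg.

Could the antibody column bias the result? Apex antibodies often depend on particular glycans, so it may enrich molecules carrying them. That would matter if you were asking what CHO or HEK293 cells secrete overall. Here, the rabbits receive the same selected population, so any enrichment belongs in the measurement. Purifying a separate sample through the His tag could admit misfolded or differently glycosylated molecules that they never encounter.

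Could the sample misrepresent later doses? Occupancy can vary between cultures, but one frozen lot supplies all three doses for each group, and freezing should not remove N-linked glycans. A separate culture grown for analysis would introduce the very variation that your design avoids.

Triplicate digests will capture only analytical variation, so they cannot establish a general difference between the cell lines. They do suit your stated aim of describing these two immunogens.

Send a 100 µg aliquot of each final immunization lot, taken after the apex antibody column and size exclusion, with no separate expression or additional purification. I am confident that this is the right material to compare with the serum responses.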